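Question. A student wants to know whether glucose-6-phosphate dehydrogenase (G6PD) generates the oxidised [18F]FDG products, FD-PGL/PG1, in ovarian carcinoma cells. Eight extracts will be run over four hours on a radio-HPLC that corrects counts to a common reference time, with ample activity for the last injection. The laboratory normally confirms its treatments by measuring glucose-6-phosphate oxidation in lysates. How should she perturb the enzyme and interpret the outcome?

Model answer. Fluorine-18 decay along the queue is the familiar concern, but the counts are corrected and remain plentiful.

The weak point is that the confirming assay and the experiment use different substrates in different surroundings. Wherever this is so, a treatment can pass its control and still have the reverse effect on the readout. Its action might depend on which molecule occupies the enzyme, or be outweighed in cells by greater precursor supply or slower product loss.

If she picks DHEA, her lysates should show strong inhibition, while her cells may take up more tracer and accumulate more FD-PGL/PG1. Switching to G6PDi-1 can reproduce the rise. She might infer that the drugs fail in cells, that native glucose flux has increased, or that hexose-6-phosphate dehydrogenase (H6PD) is responsible. None of these follows: in cells that respond this way, G6PD knockdown can cut the peak by more than half, while H6PD knockdown scarcely alters it.

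Inhibition of glucose-6-phosphate oxidation is thus no guide even to the direction of FDG metabolism. Because the evidence is sparse and inconsistent across laboratories, she should determine that direction herself. She should add separate FDG-6-phosphate reactions to the lysate assay, with and without inhibitor, beginning at 30 mM substrate and 0.6 mM NADP+. To identify the enzyme, she should silence G6PD and H6PD individually in intact cells, immunoblot both at roughly 72 hours, and label for one hour in 1 g/L glucose. Only a smaller peak after G6PD knockdown justifies attributing it to G6PD.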